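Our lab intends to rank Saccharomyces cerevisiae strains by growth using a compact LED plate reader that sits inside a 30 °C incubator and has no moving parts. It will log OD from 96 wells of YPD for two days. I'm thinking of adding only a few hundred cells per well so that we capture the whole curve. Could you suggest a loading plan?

Begin much denser, with log-phase cells at a spectrophotometer OD600 of about 0.01 in 200 µL. In unshaken 96-well YPD cultures, scant inocula grow as scattered microcolonies and yield conflicting replicate curves, however accurately you dispense them. Heavier ones make a lawn and reproduce closely.

Those numbers may need adjusting for your LED instrument, so first load 0.005, 0.01 and 0.02 in at least four wells apiece. Examine the well floors after a day, then rank your strains at the lowest density that gives both a lawn and superimposable curves.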